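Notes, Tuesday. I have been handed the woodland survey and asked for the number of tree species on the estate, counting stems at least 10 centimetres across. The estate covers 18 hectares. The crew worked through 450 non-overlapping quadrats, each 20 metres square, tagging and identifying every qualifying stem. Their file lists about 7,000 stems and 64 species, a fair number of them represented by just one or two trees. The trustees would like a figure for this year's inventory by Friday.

Rare species are easily missed when only part of an area is searched, so a total projected from plots usually includes many that nobody saw. If I were scaling up from 1% of the estate, I could not attach Fisher's variance to the result. It flattens out at α ln 2, with α the logseries diversity parameter, and the real standard error would be about three to five times larger. I would have to recompute it from the counts and areas.

How much ground is unsearched here? Each quadrat is 0.04 hectares, and 450 of them make 18 hectares. That is the entire estate. The species with one stem really have one qualifying stem, and there is no remaining area to project into.

I can therefore treat this as an ordinary census. I will check the file for duplicate tags, synonyms and doubtful identifications, then count the distinct species. If the names hold up, I will report 64, with the survey date and diameter threshold. It needs no sampling interval.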